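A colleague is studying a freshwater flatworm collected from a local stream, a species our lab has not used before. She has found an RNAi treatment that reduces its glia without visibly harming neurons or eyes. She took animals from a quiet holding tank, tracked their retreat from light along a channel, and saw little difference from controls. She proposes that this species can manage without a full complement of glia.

Her assay shows only that the animals cope when rested. In laboratory planarians, glial depletion can have little visible effect until sustained stimulation leaves the worms slow to find the dark, or unable to. Whether that holds in her species is unknown, but she should look before drawing her conclusion.

She first needs a prolonged challenge that healthy stream worms tolerate. A starting point is 20 minutes of orbital shaking at 50 to 100 rpm, under an LED lamp at 25 to 30 centimeters, with the water held at its usual temperature. She should adjust this on spare controls, reducing it if their retreat suffers. A quick tap on the dish is not an established substitute.

She can then track both groups, apply the challenge, and immediately track them again, counting every animal. Scoring darkness as positive, she should subtract the control group's change in position from the treated group's change, allowing for repeated measures and batches. A negative difference would reveal an impairment her first assay missed, although other affected tissues could be responsible. Retesting some unshaken animals will show whether repetition matters.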